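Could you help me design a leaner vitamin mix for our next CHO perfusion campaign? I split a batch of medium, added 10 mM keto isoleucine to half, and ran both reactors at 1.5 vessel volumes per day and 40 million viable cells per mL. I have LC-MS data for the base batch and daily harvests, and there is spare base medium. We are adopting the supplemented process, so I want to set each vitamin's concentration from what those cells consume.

Before setting the recipe, find out what the supplemented reactor actually received. Keto isoleucine at your dose can remove roughly two thirds of the riboflavin from fresh medium. Using the base batch as the inlet would count that loss as cellular demand. The evidence is thin and only semi-quantitative, so you need your own measurements. Thiamine is less worrying because it forms adducts without being noticeably depleted.

1. Remake both finished media and quantify riboflavin along with the other vitamins. Use labeled internal standards or standard addition to exclude ion suppression. Measure riboflavin itself, since its breakdown products may not show up. Record pH, osmolality and keto acid concentration too.

2. Hold cell-free portions under your real storage, feed line and reactor conditions, and sample them over time. This shows what reaches the inlet, what disappears in the vessel and how long a bag can be kept.

3. Calculate uptake as q = [D × (Cin − Cout) − L]/Xv. Here D is 1.5 per day, Cin and Cout are that reactor's own inlet and outlet concentrations, L is chemical loss per volume per day at vessel concentrations, and Xv is viable cell density. Remade medium only approximates the old feed, so treat these rates as provisional.

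4. If riboflavin loss exceeds assay variability, try adding the keto acid just before use or feeding it separately, and exclude light. You can also replace the missing vitamin. These remedies are unproven, so assay the result.

5. Repeat the supplemented culture with riboflavin restored. It supplies cofactors for respiration and the TCA cycle, so a shortage could have altered growth and the use of other nutrients.

6. Use the confirmed rates to set each required inlet concentration as Cin = Ctarget + (q × Xv + L)/D, where Ctarget is the residual level you want. Verify that the new medium still delivers this at the end of its hold time.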